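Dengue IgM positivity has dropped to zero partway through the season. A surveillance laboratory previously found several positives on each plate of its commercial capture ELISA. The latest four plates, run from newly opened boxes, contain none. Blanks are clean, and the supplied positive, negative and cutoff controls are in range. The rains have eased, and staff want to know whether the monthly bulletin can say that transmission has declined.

This pattern arises either when patients lack dengue IgM or when the assay stops detecting it. Weak antigen or detection antibody can erase patient signals while sparing controls made of biotinylated IgM, which need neither reagent to bind the well and streptavidin-enzyme. The insert's criteria can therefore be met in both cases.

**Check the run first.** Suspend reporting, and repeat the samples with a negative serum and an independently confirmed, low-positive dengue IgM serum. Negatives count only if that low positive is detected alongside them. Otherwise, void the run.

**Locate any fault.** Test the known positive with both a working lot and the suspect lot. Exchange one reagent at a time to see which restores its signal. Never report patient results from mixed lots.

**Correct it.** Send the manufacturer your findings, and retest all affected samples with a verified lot or at a reference laboratory.

**Prevent a recurrence.** Keep both independent sera in every run, and try each incoming lot on 8 to 10 characterised sera, from negative through strongly positive.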